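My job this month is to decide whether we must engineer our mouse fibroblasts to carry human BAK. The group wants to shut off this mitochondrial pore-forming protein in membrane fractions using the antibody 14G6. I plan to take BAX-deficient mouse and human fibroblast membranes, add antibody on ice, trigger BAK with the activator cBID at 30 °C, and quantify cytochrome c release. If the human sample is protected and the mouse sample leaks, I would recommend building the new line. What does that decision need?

Release data arise when cBID activates whatever BAK the antibody has failed to secure, and cytochrome c escapes. A leaky sample can therefore reflect poor binding conditions. In fibroblast membranes, 14G6 blocks human BAK after time on ice, but needs pre-incubation at 30 °C to block mouse BAK efficiently. My first plan could commit us to an unnecessary cell line while the human control looked perfect.

With soluble protein at 25 °C, binding to mouse BAK is roughly 100-fold weaker. That probably explains the trouble on ice, though cold membranes might instead hide the binding site. I need the warm step in either case.

First, I will split each preparation between ice and 30 °C. I will start both with 5 µg of antibody per 50 µL for 30 minutes, amounts borrowed from the cold protocol.

Second, each species at each temperature gets controls with no antibody, no cBID and neither. The last of these tells me whether warming alone sets off BAK. If it does, I will repeat with a shorter or cooler step.

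Third, I will add cBID only after the pre-incubation, assay all tubes together, and separate supernatant from pellet. The released fraction is supernatant cytochrome c divided by the sum of both. Each antibody sample gets compared with the cBID-only sample of the same species and temperature.

Fourth, I will read the mouse results. Clearly better protection after warming means we adopt that step and state the temperature in our report. Equally good protection would let us keep ice. If both are poor, I will extend the incubation, then raise the dose, and measure binding by native gel shift before rejecting the antibody.

Efficient inhibition does not guarantee a total block, so I will also record any release above background. If the warm pre-incubation suppresses release enough for our experiments, I will recommend keeping the existing mouse line.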